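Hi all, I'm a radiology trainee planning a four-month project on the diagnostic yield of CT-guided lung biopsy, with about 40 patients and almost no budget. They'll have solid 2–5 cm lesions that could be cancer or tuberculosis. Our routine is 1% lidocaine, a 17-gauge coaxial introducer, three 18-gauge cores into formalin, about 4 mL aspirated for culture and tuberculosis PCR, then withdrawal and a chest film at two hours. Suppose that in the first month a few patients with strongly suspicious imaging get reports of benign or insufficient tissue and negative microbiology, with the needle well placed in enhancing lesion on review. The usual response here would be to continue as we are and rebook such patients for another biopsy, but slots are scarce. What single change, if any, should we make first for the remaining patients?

My first thought is a targeting error or necrotic tissue, but your review puts the needle in enhancing lesion, so contrast guidance or PET targeting seems unlikely to add much. Lidocaine can inhibit bacteria, but it mostly stays in the chest wall and would not explain negative PCR and histology together. An on-site cytologist could help, though hardly on your budget, and more cores mean more cutting along much the same track.

Should a core go fresh for culture? Formalin does kill mycobacteria, so that is a serious candidate. But well-sampled tuberculosis usually shows granulomas or necrosis even after fixation, and you already test unfixed material. A fresh core would also do nothing for a missed cancer, and might take tissue away from finding it.

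So consider where a tumor cell ends up. Enhancing tissue can be largely stroma or inflammation, and three narrow cores may miss the malignant nests. Those cuts also disrupt the surrounding tissue and make it bleed, and poorly cohesive tumor cells can be shed into that space. You then aspirate about 4 mL from it and send everything to a laboratory looking only for organisms. Any cancer cells you collected are never examined. I cannot tell that this happened in your patients, but it is a real gap, and closing it needs no additional pass or scanner time.

I would therefore split the aspirate you already take, letting part clot and sending it in formalin for a cell block alongside the cores. Agree the split with microbiology so that they keep enough sterile, unfixed material for culture and PCR. Patients whose results still conflict with their imaging should still be rebooked, since a negative block cannot exclude cancer. I am moderately confident this is the best first change, although with so few patients it may rescue only one or two diagnoses.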